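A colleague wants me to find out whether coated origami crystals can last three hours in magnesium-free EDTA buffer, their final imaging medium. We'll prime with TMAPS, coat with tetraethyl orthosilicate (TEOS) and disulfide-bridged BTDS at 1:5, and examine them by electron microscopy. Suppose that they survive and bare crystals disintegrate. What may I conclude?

Too gentle a challenge would be the standard objection, but disintegrating bare crystals would answer it.

With rival precursors, the more reactive can define a solid despite being scarce. Here TEOS may make the coat resistant to glutathione, probably by depositing first. Evidence from different labs is divided, so anyone needing degradation should check, or replace TEOS entirely with a larger dose of BTDS and allow more time.

That would matter if the crystals had to be opened later. Ours end their lives in the imaging buffer, and survival there counts equally whichever silane provides it.

I'll run the blend as planned and, given that result, report that the coating protects these crystals for three hours without magnesium.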